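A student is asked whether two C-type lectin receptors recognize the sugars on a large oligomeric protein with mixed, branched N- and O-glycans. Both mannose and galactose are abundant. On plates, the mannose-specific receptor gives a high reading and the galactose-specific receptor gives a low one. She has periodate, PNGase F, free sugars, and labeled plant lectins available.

**1. The usual choice is to use oxidized protein as a carbohydrate-free control. What is wrong with that?**

Oxidation alters only part of a complex glycan. Residues with no vicinal diol, such as 3-substituted galactose, escape it. Binding that remains afterward may thus still be binding to sugar.

**2. What should she predict for each receptor?**

The strong mannose-dependent reading should decrease as terminal ligands are destroyed. The low galactose-dependent reading may increase, since the sugar is present and outer damage might uncover it. For MGL on a galactose-rich hemocyanin, an increase is the working expectation, with little change after PNGase F. The mechanism is unconfirmed, and other proteins may behave differently.

**3. How can she find out what happens with hers?**

She should compare native, mock-treated, and enzyme-digested protein with a range of periodate doses, mapping leftover sugars with the plant lectins. Digestion is also incomplete, because O-glycans remain. If a reading rises, she should reduce the aldehydes and test inhibition by EDTA and free sugar on that same material. No rise with the other receptor, or with an oxidized nonbinding glycoprotein, argues against indiscriminate capture.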